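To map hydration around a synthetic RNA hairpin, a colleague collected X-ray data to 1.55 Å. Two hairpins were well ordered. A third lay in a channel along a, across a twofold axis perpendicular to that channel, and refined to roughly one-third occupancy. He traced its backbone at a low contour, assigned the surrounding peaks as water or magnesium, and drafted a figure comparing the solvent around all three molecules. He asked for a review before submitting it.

The third hairpin's solvent is not yet trustworthy. Its density is about a third of normal strength and lies on top of its symmetry mate's, so an apparent water could be part of the other RNA. A low contour cannot distinguish them. I recommend rebuilding in an artificial ordered supercell.

1. Exclude twinning, a mistaken space group and missed superlattice reflections, which call for other treatment.

2. Triple a, so that the channel holds one orientation, the opposite orientation and a gap. Retain the space group, confirming that its operators generate this arrangement without clashes.

3. Duplicate the ordered hairpins at one and two original a translations. Enter the third just once, away from its mates, and make every occupancy 1.

4. Transform the merged data to (3h, k, l) in REINDEX. Expect one-third completeness.

5. Give every supercell reflection a free-R flag, whether measured or not, leaving existing flags unchanged. Everything depends on this, because REFMAC5 then inserts calculated values for the absent 2mFo−DFc terms, which separates the hairpins. Read 1.5σ as roughly the former 0.5σ.

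6. In Coot, rebuild the third hairpin and one copy of each ordered hairpin, adding waters and ions. Every round, recreate the translated copies, refine with NCS restraints and validate the geometry thoroughly.

7. Return to the original cell, remove the duplicates, and set the third hairpin and its solvent to 0.33. Refine once against the original data and deposit this model, with a description of the disorder and the supercell coordinates and map coefficients as supporting files.

The model supplies two-thirds of the map terms, so built solvent will look overly convincing and unbuilt solvent weak. Difference peaks recur in each third of the supercell and must be allocated by coordination and contacts. The approach has had little testing, so he should inspect R-free and the difference map in the true cell before redrawing the figure.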